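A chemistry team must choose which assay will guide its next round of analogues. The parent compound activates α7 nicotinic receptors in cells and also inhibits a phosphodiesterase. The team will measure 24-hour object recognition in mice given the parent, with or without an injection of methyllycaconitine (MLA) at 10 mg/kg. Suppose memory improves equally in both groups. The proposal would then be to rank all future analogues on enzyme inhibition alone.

**1. Would that result justify retiring the α7 assay?**

No. The argument holds only if MLA blocked the receptors in the brain. Although it is a strong blocker in vitro, limited evidence puts its occupancy of mouse brain α7 at around a sixth at this dose. With most receptors free, the parent could improve memory through either target. By ranking on the enzyme alone, the chemists might discard the very activity that makes the series useful.

**2. What would make the MLA result interpretable?**

MLA performs differently from one laboratory to another, so the team needs its own positive control. It should run a vehicle group, a group given a known selective α7 agonist, and a group given that agonist plus MLA. The MLA dose, route, timing and memory task must match those used for the parent. If the agonist's advantage over vehicle survives, the parent's survival is uninformative. If MLA removes that advantage while sparing a comparable one from the parent, the result counts against α7.

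**3. How could a fresh experiment support the choice of assay?**

One workable route is to select the blocker and dose by measured brain occupancy. NS-6740 desensitizes α7 with little channel opening and occupies almost all the brain receptors at 10 mg/kg subcutaneously. Given 10 minutes before the agonist and 40 minutes before training, it abolishes the 24-hour recognition benefit of BMS-933043 (0.3 mg/kg subcutaneously) in male C57Bl/6 mice.

That schedule may not transfer to the parent, so the team should test both compounds with and without NS-6740, alongside vehicle. It should also give NS-6740 alone, ideally at a delay short enough for untreated mice to remember, to expose any impairment from the blocker itself. Both assays stay in the screening plan until the parent has been tested under a verified block.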